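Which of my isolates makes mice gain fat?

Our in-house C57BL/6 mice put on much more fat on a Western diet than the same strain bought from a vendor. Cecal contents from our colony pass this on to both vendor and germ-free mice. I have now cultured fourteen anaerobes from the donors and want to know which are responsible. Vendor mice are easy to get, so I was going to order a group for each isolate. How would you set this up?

Best answer: Use your own colony as recipients. Cecal contents bring a whole community, whereas one isolate may need partners that vendor and germ-free mice both lack.

Find an antibiotic that abolishes the extra fat gain while sparing part of the community, and confirm that suppression outlasts withdrawal for the entire feeding period. Stop the drug, gavage one isolate per group daily for eight days, then start the diet. Compare each group with antibiotic-only colony mice, using untreated colony mice to define full restoration. Both controls get saline. Evidence for this design is limited, so check that your pooled isolates restore fat gain.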